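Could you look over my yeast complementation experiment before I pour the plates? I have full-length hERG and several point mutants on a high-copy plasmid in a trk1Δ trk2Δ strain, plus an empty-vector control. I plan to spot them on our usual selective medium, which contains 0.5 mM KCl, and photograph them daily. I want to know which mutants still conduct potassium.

Working hERG lowers this strain's potassium requirement only modestly, so expect rescue at about 5–10 mM KCl. At 1 mM or less, working and dead channels alike fail to support growth.

First grow washed wild-type hERG and empty-vector cells across 0–100 mM KCl in your assay medium, including 5, 7.5, 10 and 15 mM. Test the mutants just below the concentration at which empty vector starts growing, where wild type shows its clearest advantage. Your best advance guess is 7.5 mM. Results differ between laboratories, so confirm that separation before scoring anything.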